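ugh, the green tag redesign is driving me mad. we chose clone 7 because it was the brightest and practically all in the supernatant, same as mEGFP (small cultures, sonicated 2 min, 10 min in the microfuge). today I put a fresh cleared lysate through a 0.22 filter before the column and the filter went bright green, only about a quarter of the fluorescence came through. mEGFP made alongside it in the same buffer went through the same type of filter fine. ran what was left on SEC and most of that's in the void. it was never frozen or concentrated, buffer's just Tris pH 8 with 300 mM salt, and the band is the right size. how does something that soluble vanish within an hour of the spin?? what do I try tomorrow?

Clone 7 was most likely already aggregated. Fluorescent proteins can stay bright in aggregates, and sonication can break those into particles that survive a microfuge spin but catch on filters. Your void peak fits that.

Tomorrow, with mEGFP alongside:

1. Sonication doesn't always inflate solubility, so check by splitting a culture. Sonicate half and rock half in B-PER (4 mL/g, with nuclease) for 15 minutes, then spin both above 20,000 g for 10 minutes. If mEGFP extracts fully, a greener B-PER pellet suggests sonication was dispersing aggregates. Clean, filterable protein implicates sonication damage or DNA, so keep the gentle method.
2. Measure fluorescence before and after filtering or spinning at 100,000 g for 30 minutes, immediately and an hour later. Increasing losses mean aggregation after lysis, so try keeping it cold with 10% glycerol.
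3. Start an 18 °C expression with less inducer.

If it still aggregates, rescreen your runners-up by the fraction of fluorescence B-PER extracts without sonication, and confirm by SEC. An aggregating tag isn't worth the brightness.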